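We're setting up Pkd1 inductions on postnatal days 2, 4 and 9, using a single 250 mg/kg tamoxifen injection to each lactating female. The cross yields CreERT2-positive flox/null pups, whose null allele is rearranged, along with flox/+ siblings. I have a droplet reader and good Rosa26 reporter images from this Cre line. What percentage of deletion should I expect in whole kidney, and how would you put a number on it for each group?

For planning, allow roughly a quarter of floxed alleles on day 2, under a tenth on day 4 and 1% or less on day 9. Measured deletion can fall much faster than weight and milk intake predict, and Rosa26 may not track Pkd1. The cause is unknown and the exact values are uncertain, so measuring your own locus at every induction age matters most.

1. Pilot each day and dose. If you need substantial deletion, use day 1 or 2 and adjust the dose there. Expect diminishing returns at higher doses.

2. Take kidneys from Cre-positive flox/+ siblings, because the rearranged null can distort copy counts. Use several litters per condition, as disease varies strongly between litters.

3. Run duplex droplet digital PCR with about 100 ng DNA per 25 µL, placing one amplicon inside the floxed region and one outside. Calculate percent deletion as 200 × (1 − R/R0), with R the inside/outside ratio and R0 its wild-type value. For flox/flox animals, substitute 100 for 200.

4. Establish the detection limit with undeleted controls. A ratio standard deviation of 0.02 equals four percentage points in heterozygotes, whereas 1% deletion moves the ratio only 0.005. Report values within the noise as upper bounds that assume no excised DNA remains.

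5. Confirm all three ages with a recombined-junction assay calibrated against known mixtures of deleted and undeleted DNA. Excised circles can persist and register as intact alleles. Cell division could make that bias differ between groups, although this is untested.

6. Size the day 9 assay for rare events. A 100 ng well holds about 17,000 floxed copies, or about 170 junctions at 1% deletion. Merge wells to reach at least 100 positives, giving about 10% counting error.

7. Put day 2 and uninduced samples on every run. Attribute milder late disease to developmental stage only after showing comparable deletion.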